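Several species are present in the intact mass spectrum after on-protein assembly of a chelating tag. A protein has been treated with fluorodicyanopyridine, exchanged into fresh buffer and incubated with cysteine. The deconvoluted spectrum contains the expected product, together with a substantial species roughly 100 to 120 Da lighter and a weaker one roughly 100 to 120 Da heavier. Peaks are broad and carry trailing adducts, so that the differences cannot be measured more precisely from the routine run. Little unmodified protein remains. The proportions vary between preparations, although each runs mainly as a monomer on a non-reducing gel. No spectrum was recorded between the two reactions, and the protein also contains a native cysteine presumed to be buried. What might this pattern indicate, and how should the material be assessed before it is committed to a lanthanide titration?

The lighter species is most likely a half-assembled tag. Dicyanopyridine attachment adds 127 Da, and each cysteine condensation adds 104 Da, so a tag with one unreacted nitrile appears at +231 rather than +335 Da. Condensation is slow without both salt and concentrated cysteine, so the exchange buffer and cysteine concentration should be checked for each preparation. The heavier species is probably complete product carrying a disulfide-linked cysteine (+119 Da), which would mean that the native cysteine is accessible. Noncovalently bound cysteine (+121 Da) or a second, unconverted dicyanopyridine (+127 Da) is also possible. A monomeric gel band excludes none of these.

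The quickest assessment is LC-MS of a thoroughly desalted aliquot, before and after reduction with DTT. Loss of the heavier peak on desalting indicates an adduct, loss on reduction indicates a disulfide, and persistence suggests a second modification, which peptide mapping can locate. Another aliquot should receive fresh, neutralised cysteine at 0.5 M, with 300 mM NaCl and 10 mM TCEP at pH 7.5, for 30 minutes at 25 °C. The salt effect may vary between proteins, so a later time point is worth taking. Conversion of the lighter species confirms incomplete assembly, whereas persistence under these conditions suggests a dead end such as nitrile hydrolysis.

Titration should wait until roughly 90% is the intended product and a metal-free HSQC confirms the fold, since incomplete tags bind metal differently and confuse the stoichiometry. Free cysteine and TCEP should be removed first.

The next preparation needs the salt and cysteine concentrations above, and a spectrum between the reactions. A +254 Da species would reveal double arylation, calling for milder labelling or replacement of the native cysteine.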